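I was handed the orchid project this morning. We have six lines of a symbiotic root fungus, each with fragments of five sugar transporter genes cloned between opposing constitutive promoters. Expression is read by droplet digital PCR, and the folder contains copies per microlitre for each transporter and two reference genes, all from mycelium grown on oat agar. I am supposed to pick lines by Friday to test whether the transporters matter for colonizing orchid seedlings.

The tempting thing is to sort by normalized copy number and take the lowest. But however precise the droplets are, they counted transcripts on oat agar. Inside a seedling, some of those genes might rebound or pass wild type, and constitutive promoters don't protect me from that. I only know of this from a few pathogens, so I need to check it here.

Friday will have to slip. First I'll follow wild type in seedlings to find early and established stages that cover all five genes. Then I'll inoculate with the six lines, wild type and empty vector, with three biological replicates per stage.

My assays must sit outside the cloned fragments, and the references must be stable and blind to orchid RNA. I'll add the untargeted paralogs too. Having no Cq values, I'll divide each gene's copies by the geometric mean of the reference copies, then divide by that ratio for wild type in seedlings on the same day.

I'll keep five separate columns and choose several lines that are low in all of them, then measure again during the colonization test. If one column stays high everywhere, I need a new construct or a claim about four genes.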